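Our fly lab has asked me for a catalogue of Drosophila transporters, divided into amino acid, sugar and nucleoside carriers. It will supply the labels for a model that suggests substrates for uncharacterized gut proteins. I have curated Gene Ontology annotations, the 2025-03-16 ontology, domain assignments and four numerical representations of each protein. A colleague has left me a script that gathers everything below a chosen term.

That script trusts every is_a link, which is more than I should do. Curation vouches for the term attached to a protein, while the term's position in the hierarchy is a separate assertion. In my release, glutamate-gated ion channels (GO:0004970) descend from amino acid transmembrane transporter activity (GO:0015171). Flies use such receptors at their neuromuscular junctions, where glutamate is the signal and inorganic ions carry the current. Perfectly good annotations could put them in my catalogue.

I'll work in this order.

1. I'll export each root and its is_a descendants, showing definitions and directly annotated fly proteins.
2. I'll read every term that brings in a protein and ask whether it describes the substrate moving across a membrane. Binding and gating don't qualify. This deserves most of my time, since one link can admit an entire family.
3. I'll trace any misfit back to the faulty link, then subtract the misplaced term and everything beneath it. GO:0004970 goes for that reason.
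4. I'll gather proteins through direct annotations to the allowed terms. A table with ancestors already filled in could bring the error straight back. Proteins with another valid transport annotation keep their place.
5. I'll sort the result by family, domain and other functions, look into unexpected groups, and check that known carriers survived and the receptors didn't.

As a backup, I'll standardize each representation, retain principal components covering 95% of the variance and run an Isolation Forest. Anything flagged in at least two of the four gets inspected. An unusual but real transporter may be flagged, whereas a sizeable receptor family may cluster together and pass, so this cannot replace the reading. Any purely statistical removal stays inside training folds.

I know of only this one bad branch and can't say how common others are. If the sugar and nucleoside definitions all fit, I'll leave those classes whole.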